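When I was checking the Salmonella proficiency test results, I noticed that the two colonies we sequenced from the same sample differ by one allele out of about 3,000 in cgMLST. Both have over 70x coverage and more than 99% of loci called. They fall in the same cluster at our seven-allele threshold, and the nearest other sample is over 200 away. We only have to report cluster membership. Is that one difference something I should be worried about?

No, one allele in about 3,000 is normal for two colonies from the same sample. It can reflect a real mutation during culture or a small assembly or allele-calling difference, and neither affects your result. Your coverage and proportion of loci called are good, the pair is well within your seven-allele threshold, and the next sample is over 200 away. Report them as members of the same cluster, with no need to resequence.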